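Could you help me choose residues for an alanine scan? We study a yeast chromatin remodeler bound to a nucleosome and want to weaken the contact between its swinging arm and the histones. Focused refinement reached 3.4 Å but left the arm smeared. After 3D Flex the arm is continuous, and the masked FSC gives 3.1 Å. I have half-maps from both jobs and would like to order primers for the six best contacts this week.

First establish whether those side chains are believable. Plot unmasked FSCs from both jobs' unfiltered half-maps, out to Nyquist. Flex halves share a deformation model, which may correlate solvent noise that tight masking hides.

A high-frequency bump or plateau unique to Flex suggests overfitting. In that event, use Flex only for the arm, filtered to its local resolution and clearly coarser than the bump's onset. Fit it with restraints, refine the whole model against the focused map, and scan the contact patch instead of ranking side chains. If the curve is clean, choose contacts wherever local resolution supports them.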